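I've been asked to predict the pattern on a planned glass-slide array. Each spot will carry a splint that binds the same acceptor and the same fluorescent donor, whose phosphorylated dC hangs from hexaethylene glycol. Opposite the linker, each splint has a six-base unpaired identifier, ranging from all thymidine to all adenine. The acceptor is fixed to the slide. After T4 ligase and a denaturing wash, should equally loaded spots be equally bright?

The identifiers look like passive labels, but they sit in the very gap that a flexible link has to cross. Once a segment in that position is longer than the link's reach, its stiffness can decide how often the ends meet. Changing its composition may therefore change the yield.

I get about 29 Å for six stacked bases and 19 Å for the linker's usual span. Adenines probably remain stacked while thymidines loop out. In solution, six thymidines yield around forty times more than six adenines. I can't assume that ratio on glass or rank the mixed sequences, but I suspect the adenine spots will be dim, and we would put that down to bad printing.

I'll recommend making the unpaired stretch fit the linker: two thymidines on every splint, with identifiers moved beyond the paired arms. Before we print the full set, I want a pilot slide with equally loaded spots bearing two thymidines, six thymidines and six adenines. If the solution behaviour carries over, brightness should fall in that order, and we'll use two thymidines throughout.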